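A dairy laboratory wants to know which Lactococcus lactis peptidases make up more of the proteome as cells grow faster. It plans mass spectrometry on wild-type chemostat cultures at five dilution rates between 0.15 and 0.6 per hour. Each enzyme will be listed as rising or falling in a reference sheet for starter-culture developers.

1. Will one regression per enzyme be enough for the sheet?

Do not assume so. In E. coli and B. subtilis, something like a third to a half of genes have no consistent slope sign from one dataset to another. That has not been established for Lactococcus, so the laboratory needs to check its own organism.

2. How is that check done?

Obtain independent wild-type, steady-state datasets, each covering at least a doubling of growth rate, and favor those with many conditions. Match the genes and express abundances as copy fractions. In each dataset, keep proteins detected in at least half the conditions, add a pseudocount near the smallest detected fraction, and fit ln(fraction) against growth rate. Repeat with zeros left out to see whether they drive the fit. Then lay each peptidase's slopes side by side, comparing direction and size.

3. What belongs on the sheet?

Where estimates conflict, print them all, and identify any combined slope as their average weighted by 1/SE², where SE is each slope's standard error. Mark findings from a single source as unconfirmed, and reserve "rising" and "falling" for enzymes on which the sources agree.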